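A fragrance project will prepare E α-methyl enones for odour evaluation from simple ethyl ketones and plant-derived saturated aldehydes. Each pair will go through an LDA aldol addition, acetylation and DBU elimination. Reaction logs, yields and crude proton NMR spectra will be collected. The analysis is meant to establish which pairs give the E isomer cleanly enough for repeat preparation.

We will not attribute geometry to the partners alone. With complex ethyl ketones and LiTMP, enolizing above −30 °C gives roughly 3:1 E/Z, against excellent E selectivity at −50 °C. Examples are few, and the effect is unestablished for simple ketones or LDA.

Each pair will therefore get two small runs differing only in peak internal enolization temperature, −50 °C or above −30 °C. We will integrate the crude spectra after elimination. Two clean E results will permit either schedule. Similar mixtures will prompt review of substrate and elimination, without clearing −50 °C. More Z after warming will make cold enolization mandatory.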